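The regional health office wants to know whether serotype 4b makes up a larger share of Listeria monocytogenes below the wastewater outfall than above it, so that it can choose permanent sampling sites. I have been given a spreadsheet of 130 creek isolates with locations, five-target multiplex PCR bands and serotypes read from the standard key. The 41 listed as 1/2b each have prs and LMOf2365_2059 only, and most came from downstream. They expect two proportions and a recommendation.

My 4b numerator could be missing some of those 41. A waterborne 4b clone, ST782, lacks LMOf2365_1900 and so reads as 1/2b, as do 1/2a strains that lost lmo0737 and gained LMOf2365_2059. With most of these isolates downstream, misassignment could hide the very difference I am testing. More PCR would only confirm the bands. I will have all 41 assigned by core-genome clustering with serotyped references, down to the clone, or by full O and H serology. Only then will I recount 4b, divide by each reach's total and recommend sites.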